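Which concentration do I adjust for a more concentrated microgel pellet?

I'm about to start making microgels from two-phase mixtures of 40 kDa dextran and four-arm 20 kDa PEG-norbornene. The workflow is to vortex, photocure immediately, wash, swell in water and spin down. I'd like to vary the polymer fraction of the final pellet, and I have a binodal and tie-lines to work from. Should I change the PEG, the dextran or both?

Adjust the overall PEG concentration, and keep the time from vortexing to curing short and identical between batches. Pellet polymer fraction is a rising straight-line function of overall PEG. Values run around 1–2 wt% with the water between particles included, and twice the PEG buys you roughly 50% more.

The diagram suggests moving to a tie-line with a more concentrated PEG-rich end. That tells you about equilibrated liquids, and the pellet doesn't follow it. You can change endpoints and get much the same pellet, or stay on one tie-line and get quite different ones.

Make several two-phase batches covering 2.2–5.3 wt% PEG, at about 22–39% dextran. Use the same cross-linker, thiol ratio, exposure, swelling and spin throughout. Don't leave mixed tubes sitting around, as a wait of a little over half an hour can raise the content appreciably.

Measure each pellet by thermogravimetry, taking the loss at about 350–425 °C as a fraction of wet mass. Draw a line through those values against overall PEG and pick your working concentration from it.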